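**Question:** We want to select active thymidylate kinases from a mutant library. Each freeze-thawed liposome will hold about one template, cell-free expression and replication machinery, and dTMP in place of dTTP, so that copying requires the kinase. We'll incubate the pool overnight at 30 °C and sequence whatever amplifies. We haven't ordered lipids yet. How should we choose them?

**Best answer:** You'll be crediting each compartment with making something, on evidence that shows only that it was there. Anything that can move and still give a signal makes its source look more widespread than it is. In living worms, a fluorescent antibody fragment that marks surface receptors follows them indoors, so much of the apparent surface glow probably comes from inside the cell.

Your mobile marker is the phosphorylated nucleotide. Should it reach other liposomes, dead kinase genes would be copied too, and you'd carry them forward as hits. Charge is no guarantee against this. With guanylate kinase in phospholipid-only liposomes, inactive templates amplify beside producers, probably through nucleotide leakage. For your enzyme it's a suspicion, so test it.

Start with DOPC/DOPE/DOPG/cardiolipin/cholesterol at 35/25.2/8.4/1.4/30 mol%, since cholesterol tightens lipid packing. Encapsulate active and dead templates separately. Incubate each alone and in a 1:1 mixture made after the last thaw, with DNase outside, and follow each by specific qPCR. Extra amplification of the dead template in the mixture means cross-feeding. Run replicates with and without cholesterol, and take the membrane that enriches best while yielding enough active DNA.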